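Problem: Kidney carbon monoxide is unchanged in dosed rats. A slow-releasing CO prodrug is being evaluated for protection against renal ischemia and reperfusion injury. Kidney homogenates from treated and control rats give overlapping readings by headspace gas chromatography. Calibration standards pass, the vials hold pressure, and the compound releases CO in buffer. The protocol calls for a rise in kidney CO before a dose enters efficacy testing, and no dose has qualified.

Likely cause: The instrument may be working perfectly. Kidneys make and retain their own CO, and the assay reports the total. A slow donor can add enough to act without standing out from the differences between rats.

Remedy: Amend the protocol so that kidney protection and tolerability determine the dose.

1. Check tolerability and carboxyhemoglobin in healthy rats, treating the latter as a safety measure.
2. Pilot the tolerated doses in the injury model, each against its matched CO-depleted product. This separates the effects of CO from those of the carrier.
3. Define a worthwhile benefit in advance, such as a stated reduction in serum creatinine.
4. Advance the lowest tolerated dose that achieves it with a 95% confidence interval excluding no benefit, and check tubular injury histologically.

Limits: The evidence for benefit without a tissue rise is narrow and comes from mice. Keep recording kidney CO and plot it against protection to learn whether it predicts anything in rats. Before interpreting a null reading, compare your group size with 16×(SD/difference)², using your own control SD.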